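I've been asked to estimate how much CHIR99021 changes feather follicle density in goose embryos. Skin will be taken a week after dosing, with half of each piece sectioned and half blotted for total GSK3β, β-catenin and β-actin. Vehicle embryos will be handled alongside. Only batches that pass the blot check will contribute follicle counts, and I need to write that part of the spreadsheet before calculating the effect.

My estimate depends on which batches I admit. At one week, the drug lowers total GSK3β signal in this skin, so filtering for equal totals could remove responders and distort the density effect. I won't demand a drop either, as it doesn't persist.

I'll calculate β-catenin/actin and GSK3β/actin separately, checking actin with a total-protein stain. Then I'll test whether raised β-catenin distinguishes treated samples from vehicle scatter, adding LEF1 and c-Myc if it's unclear. Batches with that downstream response will supply the counts, and the GSK3β column will exclude nobody's samples.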